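When a rule disqualifies unusual cases before examining them, absence from the results says little about absence from the sample. In bacterial genomics, SKA2 by default keeps only short sequences read at least five times. At modest depth, real variants miss that quota, and differing isolates can appear nearly identical.

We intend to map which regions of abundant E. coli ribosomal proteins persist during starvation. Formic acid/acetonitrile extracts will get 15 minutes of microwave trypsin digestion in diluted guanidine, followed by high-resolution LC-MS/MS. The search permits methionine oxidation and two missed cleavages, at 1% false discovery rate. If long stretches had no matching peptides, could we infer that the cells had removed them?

These gaps would resemble the vanished variants. Short digestion corresponds to shallow sequencing, and the cleavage cap to the quota. A stretch surviving within a peptide with several uncut sites cannot be matched, so an intact protein could be declared truncated.

After this preparation, such heavily miscleaved peptides can form the bulk of the sample: raising the cap to five typically gives about 2.4 times as many peptides. Before interpreting gaps, inspect the masses of all fragmented precursors, matched or otherwise. Accommodate peptides to about 6,000 Da, and repeat the search at caps of two through five, or higher while counts rise, keeping the false discovery rate fixed. Redraw the coverage map using the smallest cap that approaches maximum yield.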